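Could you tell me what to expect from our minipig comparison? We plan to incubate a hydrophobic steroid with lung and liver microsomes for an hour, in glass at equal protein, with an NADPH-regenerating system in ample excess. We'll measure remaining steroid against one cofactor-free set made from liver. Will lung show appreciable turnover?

Running out of cofactor is the usual fear, but your regenerating system covers that. I'd look instead at reading an undivided total as one process across unlike materials, since other contributions can vary along with the material. Microbiologists face this when they count protease-protected bacterial protein as injected into cells. Engulfed bacteria protect it too, possibly explaining an entire difference between cell lines.

Your total is missing steroid. If lung microsomes lose more without metabolism than liver microsomes do, you'll see turnover that isn't there. The reverse would conceal real activity. I can't predict which applies to your steroid.

For tamoxifen, such losses can be tens of percentage points apart between preparations, despite glass and equal protein, and the cause is unknown. Your liver control could therefore produce the whole lung result, and can't support even a rough estimate. Give lung its own cofactor-free tubes, sample everything at zero and sixty minutes, and extract identically. Count only the difference with and without NADPH within each tissue. If it's no bigger than the scatter, quantify metabolites using authentic standards.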